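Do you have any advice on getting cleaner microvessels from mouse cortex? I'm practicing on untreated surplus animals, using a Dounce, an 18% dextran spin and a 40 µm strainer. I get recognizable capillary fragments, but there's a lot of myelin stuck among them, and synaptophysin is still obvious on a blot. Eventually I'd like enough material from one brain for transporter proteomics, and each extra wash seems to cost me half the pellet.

Your myelin is most likely carrying over from the dextran spin, so I'd improve that step and wash on the strainer.

1. Remove white matter and meninges, then Dounce cold with 10 to 15 gentle strokes.
2. Check that dextran is 18% after mixing, and spin at about 4,400 g for 15 minutes at 4°C, ideally in a swinging bucket.
3. Remove the myelin, wipe the walls and transfer the pellet to a fresh tube.
4. Rinse on the strainer with 20 to 30 ml of buffer to clear synaptosomes. If capillaries appear in the flow-through, use 20 µm mesh.
5. Precoat plastics with 1% BSA to reduce losses, but finish with protein-free PBS and lyse directly on the mesh.

Trace synaptophysin is normal, so judge by claudin-5 or GLUT1 enrichment over homogenate.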